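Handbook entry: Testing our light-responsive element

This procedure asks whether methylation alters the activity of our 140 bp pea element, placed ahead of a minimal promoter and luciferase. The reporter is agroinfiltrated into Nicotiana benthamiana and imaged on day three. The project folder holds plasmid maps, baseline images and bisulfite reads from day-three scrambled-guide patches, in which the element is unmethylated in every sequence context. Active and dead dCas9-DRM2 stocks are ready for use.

The bisulfite reads show that this element is still unmethylated on imaging day. A demethylase becomes necessary when the leaf methylates a reporter first and leaves a methyltransferase nothing to do. Here the sites are free, so proceed with the ordinary DRM2 test.

1. Infiltrate central and terminal guides separately, because editing appears to stay near the binding site.

2. Pair each guide and a scrambled guide with active DRM2, dead DRM2 and dCas9 alone, because binding itself can alter expression. Keep comparisons within leaves to limit variation.

3. Include a minimal-promoter-only reporter and a methylation-independent element, because a response from either would flag a nonspecific effect.

4. Calculate R = (targeting/scrambled with active DRM2) ÷ (targeting/scrambled with dead DRM2) to isolate catalysis. Test log R against zero across plants. R below one indicates repression by methylation, and R above one indicates activation.

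5. Bisulfite sequence the targeted patches, because unchanged light output is informative only if DRM2 actually added methylation.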